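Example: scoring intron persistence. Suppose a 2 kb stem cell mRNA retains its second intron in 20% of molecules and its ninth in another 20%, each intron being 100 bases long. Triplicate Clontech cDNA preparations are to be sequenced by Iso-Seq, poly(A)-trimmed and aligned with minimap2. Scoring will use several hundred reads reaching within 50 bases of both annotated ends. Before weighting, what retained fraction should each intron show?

Your full-length requirement means both introns are scored on the same molecules, so truncated cDNAs cannot give the ninth intron better coverage than the second. What matters is whether retention changes a molecule's chance of entering that set.

Reverse transcription, PCR and loading can favour shorter molecules, but each intron adds only 5% to this transcript. To pull 20% down to 15%, retaining molecules would have to be recovered about 30% less efficiently. That is unlikely for 2.1 versus 2.0 kb, unless a size-selection boundary falls right there. A rough penalty of 5 to 10% would still give 18 to 19%.

Alignment could also blur the count if long-read errors obscured the junctions. However, a 100-base intron is far larger than typical consensus-read indels, and minimap2 in splice mode should readily distinguish its presence from its absence.

Expect each intron to show about 20% retention before weighting, with no appreciable difference due to position. With 400 independent reads, that means about 80 retaining each intron and a 95% sampling range of roughly 16 to 24%. Whether the two introns occur in the same molecules or different ones does not change those individual fractions.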